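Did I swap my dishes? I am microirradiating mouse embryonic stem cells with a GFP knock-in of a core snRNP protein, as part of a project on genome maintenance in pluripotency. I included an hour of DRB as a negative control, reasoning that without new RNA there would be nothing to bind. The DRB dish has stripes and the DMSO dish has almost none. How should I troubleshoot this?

Your labels may well be right. A stripe requires both somewhere to bind and molecules free to get there. At native expression, much of a snRNP protein can be engaged on pre-mRNA. Stopping transcription takes away that work and can leave more protein available for damage sites.

Repeat the pair using 50 μM DRB, and add two dishes. Treat one with 100 nM spliceostatin A for an hour, and transiently overexpress the fusion in the other without drugs. Note starting brightness, hold the laser dose constant and image straight away, because the response may be brief.

Using background-corrected values, divide the track-to-nucleus ratio at each time by that ratio before damage. Look for a rise above one that exceeds anything in undamaged regions or GFP-only cells.

If both new dishes show stripes, a small free pool is a reasonable explanation. The evidence for it comes from one factor in one human cell type, so bleach undamaged nuclei and check for quicker refilling after treatment. Even then, you have not shown accumulation in untreated stem cells.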